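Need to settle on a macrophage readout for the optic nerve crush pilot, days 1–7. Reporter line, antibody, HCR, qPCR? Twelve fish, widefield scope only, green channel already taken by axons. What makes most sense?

I'd use an antibody on cryosections, specifically anti-L-plastin with a red or far-red secondary. It works in the fish you already have, shows where the cells are relative to the axons, and thin sections suit a widefield scope. Far-red has less autofluorescence, provided you have the filter and camera for it.

With twelve fish, take four each at days 1, 3 and 7. Crush one nerve and use the other side as the control, remembering that it can react slightly and that the axons cross, so the affected tectum is on the opposite side. Dissect the eyes, nerves and chiasm together, since a loose nerve is easily lost. Fix in 4% PFA overnight at 4°C, sink in 30% sucrose and cut 10 to 12 µm sections along the nerve. Titrate the primary on spare tissue, starting around 1:500 overnight, and use the secondary at 1:500 with DAPI and a no-primary control.

Image three to five sections per nerve at 20x with fixed exposure. Measure the percentage of positive area at the crush and in fixed windows on either side, because packed cells are hard to separate on widefield. Average to one value per fish. The break in the green axon signal helps locate the crush early on, but regrowth obscures it, so also record its distance from the eye.

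L-plastin labels all leukocytes, so neutrophils will contribute, especially on day 1. Adding 4C4 or an Mpx antibody on adjacent sections helps separate microglia and macrophages from neutrophils.

A red mpeg1 reporter is convenient if it is already in your axon line, but it isn't worth months of crossing for a pilot. It can miss macrophages in freshly lesioned retina, and whether it does in crushed nerve is uncertain, so check it against L-plastin on days 1 and 3 before relying on it. HCR for mpeg1.1 or mfap4 is my fallback if you can't get a working antibody, or later if you want activation markers. I'd skip qPCR, as single nerves yield little RNA and you lose the location.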